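How can a correct PCR result put a gene in the wrong place?

Wheat geneticists locate markers using lines that lack chromosome ends. If a marker still amplifies, it is assigned to the part that remains. One standard line, however, keeps some sequences from its lost end, possibly relocated to another chromosome, so these are placed too near the centromere. The reasoning fails because the stock differs from its description.

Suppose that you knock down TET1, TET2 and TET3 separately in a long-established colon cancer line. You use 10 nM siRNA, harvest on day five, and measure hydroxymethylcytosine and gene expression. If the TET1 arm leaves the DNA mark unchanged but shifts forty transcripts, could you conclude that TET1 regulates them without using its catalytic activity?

This argument also depends on an unverified inventory of a stock. Wherever that inventory is wrong, an inherited oddity becomes a finding.

| Part | Wheat | Knockdown |
|---|---|---|
| Trusted stock | Deletion line | Cancer line |
| Assumption | Segment is gone | TET1 is present |
| Observation | Marker amplifies | Mark stays, transcripts shift |
| False conclusion | Wrong position | Non-catalytic regulation |

An absent enzyme plus off-target effects would give just this pattern. That is only a suspicion here, but even widespread chromatin enzymes can be missing, as the near absence of NSD1 mRNA from HepG2 shows.

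Withhold the conclusion, and confirm every target before assigning it libraries. Consult two control RNA-seq datasets, flagging values below roughly one part per million. Then run RT-qPCR and a western blot on your own stock beside a known expressing line. Drop any undetectable target. If TET1 falls from a clearly measurable baseline, test the key transcripts with independent siRNAs or rescue.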